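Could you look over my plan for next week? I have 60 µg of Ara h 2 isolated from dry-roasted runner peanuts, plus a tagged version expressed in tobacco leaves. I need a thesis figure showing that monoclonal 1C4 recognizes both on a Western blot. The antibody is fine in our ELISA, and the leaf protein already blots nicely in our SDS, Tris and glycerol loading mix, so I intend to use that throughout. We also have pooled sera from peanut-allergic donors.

Make DTT part of your default loading mix. Without it, 1C4 may leave your peanut lane entirely blank. The leaf protein reacts either way, so it cannot warn you, and ELISA performance or a disulfide-rich structure is no reason to skip reduction.

1. Make 4× buffer from 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue. Make a DTT-free batch for comparison.
2. Combine three volumes of each protein with one of each buffer, and heat for 10 minutes at 95 °C.
3. Run three gels at 2 µg per lane, separating reduced from unreduced samples. Stain one with Coomassie and transfer two to nitrocellulose.
4. Probe one membrane with 1C4 at 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. Probe the other with sera at 1:10 and anti-IgE to confirm the allergen's presence.

A reduced doublet around 16–18 kDa supports identity, and the tagged protein should sit slightly higher. Do not convert band intensities into relative amounts or blame an empty unreduced lane on roasting, since the cause is unknown.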